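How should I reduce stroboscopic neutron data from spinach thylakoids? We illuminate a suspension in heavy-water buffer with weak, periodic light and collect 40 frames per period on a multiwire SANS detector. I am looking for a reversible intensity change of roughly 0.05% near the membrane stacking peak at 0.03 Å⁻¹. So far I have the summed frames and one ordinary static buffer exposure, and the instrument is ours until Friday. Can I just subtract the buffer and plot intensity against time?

You need to measure the buffer again, this time with the lamp cycle, trigger and all 40 frames running. Leave the geometry and beamstop alone, and count to a precision similar to the membrane run's.

A static exposure cannot reveal whether the detector's response changes from frame to frame. On wire detectors it can, by several parts in 10,000, and beam spilling around the stop can spread that variation along the wires to your peak. It would repeat with the lamp and look biological, even after you subtracted the time average.

With both measurements in the same units, define Z(Q,k) as the intensity in frame k minus its average over the period. Your response is Z(thylakoids) − Z(buffer). If that is noisy, extract its first cosine and sine Fourier coefficients, retaining both because the membranes may lag the light. Do not divide frames by the spilled beam, whose apparent transmission changes may come from the readout.

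Evidence for this behaviour comes from a single detector in polarization work, so yours may be quieter. If the cycled buffer clearly varies far less than your signal, you can skip subtracting its modulation.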